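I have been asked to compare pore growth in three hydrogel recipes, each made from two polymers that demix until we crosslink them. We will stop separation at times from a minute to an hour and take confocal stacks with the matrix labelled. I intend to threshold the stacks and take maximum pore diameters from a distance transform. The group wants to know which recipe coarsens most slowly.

First I should search each recipe's coarsest stacks for matrix islands inside pores, following neighbouring slices to exclude struts. The transform treats a trapped droplet as a wall, so a central speck can halve a diameter despite correct segmentation. If a recipe with droplets lags, the droplets may account for the whole gap, or its pores may also be somewhat smaller. Where there are no islands, I will keep the automated values. Where there are, I will measure wall to wall by hand, include droplet-free controls, and mark those estimates before naming the slowest recipe.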